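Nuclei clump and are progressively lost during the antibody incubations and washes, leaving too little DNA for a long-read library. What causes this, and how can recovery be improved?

The likeliest cause is that some nuclei rupture and release DNA, which glues the rest together, and each spin then compacts the clumps and loses more. Use fresh cells above 90% viability and the mildest permeabilisation that works, typically 0.02% digitonin for five minutes on ice, checked with trypan blue. Keep 0.5 mM spermidine in the buffers, use wide-bore tips, and spin at about 500 g for three minutes at 4 °C. Avoid DNase, which would cost you read length.

Next comes loss to plastic and aspiration. Use low-binding tubes, include 0.1% BSA, and spin in a swinging-bucket rotor so the pellet collects at the bottom. Leave 20 to 50 µL behind at each wash. Mix gently during incubations, since tumbling a small volume end over end strands nuclei on the walls and lid.

Less often, the antibody bridges nuclei or the suspension is too concentrated. If clumping is worse than in a no-antibody tube, titrate the antibody down and double the incubation volume.

To tell these apart, take spare cells through a mock run, then count and inspect a DAPI-stained aliquot after each step. Stringy DNA means lysis, intact nuclei in the supernatant mean poor pelleting, and falling counts without either suggest sticking to the tube.

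For the next real attempt, I'd make those handling changes and bind the cells to activated concanavalin A beads, as in CUT&RUN, so that a magnet replaces the spins. Don't let the beads dry. If the nuclei still break, try 0.1% formaldehyde for two minutes, quenched with glycine, accepting that reads may be somewhat shorter.

Start with two to five million cells, split across parallel tubes if needed. A million diploid human or mouse cells hold about 6 µg of DNA, so even 30% recovery should supply a ligation library. Lyse in the final incubation tube to recover anything stuck to it, and let the DNA dissolve overnight before quantifying.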